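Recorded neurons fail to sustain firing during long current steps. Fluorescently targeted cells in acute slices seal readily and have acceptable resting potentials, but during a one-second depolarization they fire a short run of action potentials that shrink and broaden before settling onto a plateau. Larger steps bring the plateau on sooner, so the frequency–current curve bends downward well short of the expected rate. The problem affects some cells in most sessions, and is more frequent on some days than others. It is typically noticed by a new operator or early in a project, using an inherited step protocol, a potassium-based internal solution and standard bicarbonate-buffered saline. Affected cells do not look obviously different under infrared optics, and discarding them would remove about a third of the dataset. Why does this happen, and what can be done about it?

This is depolarization block, in which sodium channels fail to recover from inactivation between spikes. The likeliest cause is that the inherited steps are too large for these cells. A 200 pA step that suits a 100 MΩ neuron can overwhelm one of 600 MΩ, and a fluorescent label often includes subtypes with different firing limits. Measure input resistance and rheobase first, then use 5 to 10 pA increments for high-resistance cells, starting from a consistent potential and leaving about 10 seconds between sweeps.

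Next comes cell or slice health, especially given the variation between days. A normal resting potential does not exclude damage. Choose cells at least 50 µm deep, keep fluorescence exposure brief, and run the steps within the first few minutes after break-in, before much washout occurs.

Recording conditions are the third possibility. A cool bath slows channel recovery and broadens spikes, so measure the temperature beside the slice and hold it at 32 to 34 °C. Check that the saline contains the intended potassium, usually 2.5 to 3 mM, and use a fresh aliquot of internal kept on ice. Keep access below about 25 MΩ and balance the bridge, since errors there distort spikes and exaggerate the plateau.

The quickest way to separate these is to plot the current at block against input resistance in the existing data, marked by day. High-resistance cells that fire well on smaller steps implicate the protocol or subtype. Small, broad first spikes or deterioration over minutes suggest health or access, while a shift in every cell on one day suggests temperature, solutions or slicing. If it remains unclear, have an experienced colleague record from the same slices. If the expected rate comes from another region and labeling in yours is unusually sparse, the line may mark a different cell type there. Check by staining for the expected marker and recording labeled cells from the original region, ideally in the same slices.

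Do not exclude cells simply because they block, as that biases the sample. Apply independent quality criteria, fit the rising part of the curve, and report maximum rate and block threshold. Block that persists under good conditions is probably a real property of those neurons.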